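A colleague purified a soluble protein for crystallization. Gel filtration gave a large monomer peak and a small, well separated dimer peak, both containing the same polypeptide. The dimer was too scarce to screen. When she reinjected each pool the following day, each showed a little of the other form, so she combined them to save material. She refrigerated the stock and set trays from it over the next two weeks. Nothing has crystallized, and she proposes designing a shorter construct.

A new construct is premature, because neither form of this one has been screened alone. The reinjections show that the forms exchange, but the resolved peaks show that exchange is slow compared with a column run. Freshly collected pools are therefore different samples, and possibly only one will crystallize. Merging them removes that difference at once, and storage removes it gradually.

The shortage of dimer may also be temporary. A new preparation can be far from equilibrium, and its minor peak can become the major one within a few cold days. I recommend repeating the preparation as follows.

1. Before gel filtration, hold back a third to a half at 4 °C. Keep it at several mg/mL if it stays soluble, because dilution favours monomer.
2. Fractionate the rest, omit the valley and screen the separate pools immediately, as quantities allow. Flash-freeze leftovers in small aliquots.
3. Inject the reserve daily for at least three days at a fixed concentration and volume. Follow dimer area / (monomer area + dimer area), and check for clipping and disulfide links on reducing and nonreducing gels.
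4. Fractionate the reserve when that value plateaus, or sooner if void material rises or recovery drops. Abandon ageing if the ratio never moves or the protein deteriorates.
5. With plates prepared beforehand, concentrate both pools and set identical screens straight away, matching mg/mL and temperature.
6. Reinject each pool after one and three days, and test a thawed aliquot. Given the exchange, later trays need newly separated or promptly frozen protein.
7. Label trays with species and time since elution, and keep them for months. Retry any fading hit with freshly separated protein before altering conditions.

Support for this approach is qualitative and limited to one protein, and an advantage over mixtures has not been directly shown. Her own time course and paired screens will tell her whether it helps.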